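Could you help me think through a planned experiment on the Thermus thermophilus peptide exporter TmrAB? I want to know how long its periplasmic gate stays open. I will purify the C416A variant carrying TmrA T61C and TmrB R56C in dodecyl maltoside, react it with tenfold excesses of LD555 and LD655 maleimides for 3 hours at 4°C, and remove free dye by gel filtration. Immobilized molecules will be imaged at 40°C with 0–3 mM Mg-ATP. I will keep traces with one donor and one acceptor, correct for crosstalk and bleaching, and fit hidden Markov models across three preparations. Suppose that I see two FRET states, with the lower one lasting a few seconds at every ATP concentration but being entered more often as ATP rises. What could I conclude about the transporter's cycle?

Let's draw the two labels on the periplasmic side, one on each subunit. When the gate opens they move apart, so we assign lower FRET to the open gate. Random labelling also gives molecules with two donors or two acceptors, but we have filtered those out, and swapping the dyes between sites leaves the distance about the same.

We should ask whether dyes at the exit could jam the gate. They are sizeable, but they hang on flexible linkers from the outer loops. A jammed transporter would tend to stay in one state or ignore nucleotide, whereas ours opens and closes reversibly and responds to ATP. Obstruction of peptide passage would not bear on this measurement, since no peptide is being transported. A modest change in rates remains possible, and comparing labelled and unlabelled ATPase activity would size it, but it is unlikely to create this pattern.

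Next, could the constant lifetime just be our observation limit? Bleaching is independent of ATP too, but it ends the signal, whereas closing restores high FRET. With bleaching corrected and returns to high FRET observed, the dwell is real. We could still miss closures shorter than a frame, so the duration describes an open episode at our time resolution.

We can therefore conclude that ATP promotes entry into the outward-facing, open-gate state, and that leaving it is governed by a step independent of free ATP. The gate stays open for a few seconds, corresponding to a closing rate of roughly 0.2 to 0.5 per second, in detergent at 40°C. Raising ATP increases open occupancy by shortening the wait between openings, which should level off at saturation. This fits opening driven by ATP binding, followed by resetting linked to hydrolysis and product release. The traces alone don't identify which step limits closing, and the high-FRET state may include both inward-facing and occluded forms.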